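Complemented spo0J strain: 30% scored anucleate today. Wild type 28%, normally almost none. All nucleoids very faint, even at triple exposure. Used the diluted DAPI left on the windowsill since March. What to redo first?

Redo the staining with fresh DAPI. The diluted solution has almost certainly degraded in the light, and faint nucleoids are being scored as absent. With wild type at 28%, today's counts say nothing about complementation, so set them aside and leave the strain alone.

Make a new dilution from a stock kept frozen and dark, or from powder, and stain at about 1 µg/mL for five to ten minutes. Try wild type first, splitting one sample between old and new dye at your normal exposure. Bright nucleoids in nearly every cell with the new dye settles it. If both are faint, check the filter cube, lamp and light path with a slide known to be good. If the microscope is fine, borrow another DAPI stock or Hoechst, and try ethanol-fixed cells to improve uptake.

Once wild type looks right, repeat with mid-exponential wild type, deletion and complemented cultures side by side. Pick cells in phase contrast before viewing DAPI, and score about 1,000 per strain, blind. A Bacillus subtilis spo0J null gives only around 1 to 2% anucleate cells, so you need those numbers to see a rescue. Keep the 1 mg/mL stock in foil-wrapped aliquots at −20 °C and dilute it on the day.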